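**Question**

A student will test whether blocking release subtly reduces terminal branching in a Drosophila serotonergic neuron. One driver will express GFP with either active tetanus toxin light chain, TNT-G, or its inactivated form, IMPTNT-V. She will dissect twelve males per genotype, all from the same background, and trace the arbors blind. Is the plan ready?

**Model answer**

Not every baseline is passive, and her only one involves expressing a foreign protein. A comparator that mimics part of the treatment makes the treatment look weaker. Thus buffer alone can rupture washed red cells, masking mild damage by a test protein.

Here, if IMPTNT-V also removes a few branches, she could wrongly conclude that the toxin removes none.

The plan needs another group, because IMPTNT-V can slightly alter branching and may retain some activity. She should add twelve matched males with only driver and GFP. She should then compare both toxin lines with these and with each other, using confidence intervals. If IMPTNT-V lies in between, the toxin-only comparison may understate the loss.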